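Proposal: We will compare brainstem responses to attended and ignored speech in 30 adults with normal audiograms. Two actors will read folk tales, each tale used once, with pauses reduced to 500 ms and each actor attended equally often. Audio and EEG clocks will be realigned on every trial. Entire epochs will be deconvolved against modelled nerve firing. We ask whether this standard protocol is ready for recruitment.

Review: Clock drift could blur so brief a response, but the realignment deals with it.

My concern is that interruptions remain in the input and in the analysed data. Where interruptions trigger a strong, slow response that differs between conditions, deconvolution turns it into a baseline difference beneath any faster signal.

Shortening pauses to 500 ms does not prevent attention-dependent cortical offset and onset responses. They will be smeared across zero lag and through the 0–15 ms window, where the authors could mistake them for brainstem modulation of either sign.

I request two changes before recruitment. The EEG should be zeroed during silences above 490 ms in either actor's track, with the same masked data used for both responses and baseline agreement shown at negative lags. Each tale should also be presented once attended and once ignored, with order counterbalanced, since different tales from one actor need not evoke equal responses.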